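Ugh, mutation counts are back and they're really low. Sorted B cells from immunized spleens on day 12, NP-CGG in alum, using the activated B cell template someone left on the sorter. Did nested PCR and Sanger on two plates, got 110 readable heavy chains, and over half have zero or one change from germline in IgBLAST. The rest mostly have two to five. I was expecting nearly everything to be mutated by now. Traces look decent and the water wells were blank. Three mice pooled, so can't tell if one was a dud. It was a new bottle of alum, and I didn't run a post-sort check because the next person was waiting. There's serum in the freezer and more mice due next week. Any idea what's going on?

I'd suspect the borrowed template first. An activated B cell gate may include extrafollicular plasmablasts and naive cells, both largely unmutated. Your expectation is also a little high, since day 12 germinal center cells often carry just two to five mutations and some have none. A weak response from the new alum comes next, followed by poor sort purity.

Open the saved sort files and see whether the gate actually selected B220+ IgD-low Fas+ GL7+ or CD38-low cells. Then split your sequences by V gene and, if possible, isotype. Diverse unmutated IgM suggests naive or bystander cells, whereas plenty of VH186.2 (IGHV1-72), especially IgG1, means the immunization worked and points to plasmablasts or early sampling. W33L in the mutated group would show that affinity selection is under way.

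Run the serum for NP-specific IgG1 on NP-BSA against naive serum, separately for each mouse if you can. Good titers largely clear the alum. If they're poor, use a proven lot, resuspend it thoroughly and mix with antigen for 30 minutes, giving 50 to 100 µg NP-CGG per mouse.

For the next batch, harvest on days 14 to 16, keep mice separate, and index sort live IgD-low Fas+ CD38-low CD138-negative NP-binding B cells. Reanalyze a few hundred bulk-sorted cells before starting the plates. If you need nearly everything mutated, wait until day 21.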